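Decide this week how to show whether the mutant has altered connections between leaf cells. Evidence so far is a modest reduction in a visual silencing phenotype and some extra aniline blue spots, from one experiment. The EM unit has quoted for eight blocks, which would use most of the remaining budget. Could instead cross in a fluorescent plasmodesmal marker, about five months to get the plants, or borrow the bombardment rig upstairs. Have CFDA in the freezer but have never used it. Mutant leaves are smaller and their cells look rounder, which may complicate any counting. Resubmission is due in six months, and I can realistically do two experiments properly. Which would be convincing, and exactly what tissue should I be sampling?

I'll do bombardment and repeat the callose staining properly. EM won't measure transport, the marker cross is too slow, and CFDA (upper to lower leaf surface) would need optimising, so it's my fallback.

1. I'll bombard free GFP with an ER-retained red marker to identify hits, scoring spread at 24 hours in at least 50 isolated sites per genotype across three batches. I'll count cell layers and immediate neighbours, since cell geometry differs, and score entry into mesophyll separately.
2. I'll quantify aniline blue blind, per unit wall length, in eight plants per genotype across three sowings, fixing immediately to limit wound callose.

Both need expanding rosette leaves where silencing is appearing, matched by developmental stage and blade position. For callose I'll sample bundle sheath and mesophyll beside minor veins, plus the walls between epidermis and mesophyll. Those walls have only secondary plasmodesmata, whose defects a SUC2 reporter, if that's ours, can understate because its signal also arrives by phloem.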